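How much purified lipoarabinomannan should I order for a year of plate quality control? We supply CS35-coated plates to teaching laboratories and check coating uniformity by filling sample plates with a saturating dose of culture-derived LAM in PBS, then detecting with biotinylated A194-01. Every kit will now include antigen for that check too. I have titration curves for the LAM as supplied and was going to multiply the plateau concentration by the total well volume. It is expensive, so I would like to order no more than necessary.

Your multiplication is fine, but you can probably cut the plateau concentration about eight- to tenfold by deacylating the LAM. As supplied, many of its arabinan ends carry succinate where your antibodies bind, so you are likely paying for hidden epitopes. Gentle base treatment clears those esters and preserves the glycan. It takes off the anchor's fatty acids too, which would hurt if you coated LAM itself, but your plates capture it by antibody.

Run a pilot before ordering.

1. Split your remaining stock. Mix one part 1:1 with 0.5 N NaOH and warm it to 37 °C. Try 30, 60 and 120 minutes, since the usual two hours is just a starting point.
2. Stop with equimolar acid and desalt. Handle the other part alike, using acid and base already mixed together.
3. Measure carbohydrate, record the fraction recovered, and match concentrations.
4. On wells coated with CS35 at 10 µg/mL and blocked with 1% BSA, run twofold PBS series from around 12.5 ng/mL. Go three or four dilutions lower for treated LAM, and add points until both ends of each curve flatten.
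5. Allow 90 minutes at room temperature, then use 250 ng/mL biotinylated A194-01 and streptavidin-HRP.
6. Fit the curves and calculate native EC50 / treated EC50. Choose the briefest treatment with the full gain, and read your saturating dose from its curve.

Now calculate the order as saturating concentration × volume per well × number of wells / fraction recovered, plus your normal allowance for waste. Include recovery because desalting losses eat into the saving.

If the curves overlap, recheck recovery. With enough material, proton NMR can show whether the succinate peaks around 2.4–2.6 ppm are gone.

The mechanism is inferred, and breaking up aggregates may play a part. Don't assume the saving extends to other antibodies or to urine or serum, and retain native LAM for reagents that need its lipid or esters. Any advertised detection limit needs separate measurement at the blank mean plus three standard deviations.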